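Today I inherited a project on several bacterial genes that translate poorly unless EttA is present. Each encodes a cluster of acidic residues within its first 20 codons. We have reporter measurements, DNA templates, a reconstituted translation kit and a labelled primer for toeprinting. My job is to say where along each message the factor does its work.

My first thought is to look for a band that EttA removes. But that assumes the troubled ribosome sits still until reverse transcriptase reaches it. Acidic nascent peptides can destabilise ribosomes, and if mine fall off, a real site could be blank in both lanes.

So I need something to hold them there. EttA-EQ2 has glutamines in place of both catalytic Walker B glutamates. It binds ribosomes with an empty E site and cannot hydrolyse ATP to leave. It will catch some at the start codon, but enough can elongate to be caught at the motif.

I will purify both forms of EttA, keeping the mutant repressed until induction because it arrests growth. For each gene I will also make a template with the acidic residues changed to asparagine or glutamine. Both templates get buffer, active EttA or EQ2, which makes six reactions. I will begin at 5 µM protein and lower the EQ2 if it gives only an initiation band. Each template also needs a retapamulin lane to mark the start, a ribosome-free lane and a sequencing ladder. Counting 15–16 nucleotides upstream from a toeprint gives me the P-site codon.

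Since EQ2 inhibits translation in its own right, I will believe an internal band only if neutralisation removes it under the same treatment. A buffer band that active EttA clears means a rescued stable stall. A band missing with buffer but present with EQ2 suggests a captured unstable complex, and a fainter version with active EttA would still fit rescue. Matching buffer and active lanes will not make me discard a gene.

Afterwards I will check point mutants in the reporter, since the P site may fall beside the causal residue. The evidence for trapping is qualitative and narrow, and I cannot claim drop-off without a separate test, such as detecting released peptidyl-tRNA.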